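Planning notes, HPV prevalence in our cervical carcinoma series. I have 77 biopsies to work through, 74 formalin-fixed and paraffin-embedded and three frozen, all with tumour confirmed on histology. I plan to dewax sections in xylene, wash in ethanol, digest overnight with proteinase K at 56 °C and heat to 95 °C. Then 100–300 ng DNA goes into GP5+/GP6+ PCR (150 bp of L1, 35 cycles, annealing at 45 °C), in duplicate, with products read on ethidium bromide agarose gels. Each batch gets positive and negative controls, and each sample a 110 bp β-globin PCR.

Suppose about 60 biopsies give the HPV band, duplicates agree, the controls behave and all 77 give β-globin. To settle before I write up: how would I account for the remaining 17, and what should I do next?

My band requires an intact 150 bp stretch of L1 that the primers match. Since the great majority of cervical carcinomas carry HPV, 17 negatives out of 77, or 22%, is more than I would expect from virus-free tumours.

Does β-globin reassure me? It excludes gross failure, but formalin-fragmented DNA can support a 110 bp product while failing at 150 bp, especially with few viral copies. With 74 fixed samples, that could explain many negatives. Integration can also delete or disrupt L1 while retaining E6 and E7, and primer mismatches make some types amplify poorly, particularly at 35 cycles with a gel readout. All these failures would reproduce in duplicate with normal controls.

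I would report 60 of 77, or 78%, as a minimum prevalence and call the 17 unresolved, expecting many to be false negatives. Next I would retest them with short E6/E7 assays, around 100 bp or less, covering HPV16, 18 and the other high-risk types, alongside a human control of at least 150 bp. For persistent negatives, I would use p16 staining, E6/E7 RNA in situ hybridisation and histology review, particularly for adenocarcinoma or endometrial origin, before calling any HPV-independent.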